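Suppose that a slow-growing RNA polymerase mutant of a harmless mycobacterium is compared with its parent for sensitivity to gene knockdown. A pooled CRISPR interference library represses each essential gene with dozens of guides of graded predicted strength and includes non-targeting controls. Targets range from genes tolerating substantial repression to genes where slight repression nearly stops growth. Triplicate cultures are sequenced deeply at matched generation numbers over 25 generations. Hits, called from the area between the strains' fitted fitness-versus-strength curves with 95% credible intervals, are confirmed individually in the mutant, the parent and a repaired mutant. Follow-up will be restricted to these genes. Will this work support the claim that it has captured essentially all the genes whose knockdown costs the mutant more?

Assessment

Capturing essentially all such genes is a claim about false negatives, so I need to know whether a real difference could leave the two curves looking alike. Slow growth could distort the comparison, because fewer doublings mean less guide depletion, but matching generation numbers deals with that. Secondary mutations and off-target guides could create false hits, but the repaired strain, multiple guides and individual confirmation cover those well. Confirmation, however, says nothing about genes that were never called.

The area between curves works best when the guides span a range from little harm to severe harm, so that a shift in sensitivity opens a visible gap. That should hold for genes tolerating substantial repression. For genes where slight repression nearly stops growth, even the weakest guides may put the parent close to the floor. Suppose that the parent stops growing at 10% repression and the mutant at 5%. The mutant is twice as sensitive, yet if the weakest effective guide represses by 20%, both strains give the same result. Even with a guide or two inside that window, the gap covers a sliver of the strength axis and contributes little area, and errors in predicted strength blur it further.

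Could depth and replication rescue this? A strain growing at a tenth of the pool's rate falls about 500-fold within ten generations, so later samples contain almost no reads from it. Early samples help measure that decline, but no depth separates two strains that have both stopped growing. The credible interval could even sit tightly around zero. These genes may also matter especially here, since transcription and translation machinery is often highly sensitive to knockdown and plausibly interacts with an altered polymerase.

I am confident that the work will not support the completeness claim, because it risks systematically missing the most sensitive genes. Report the hits as confirmed differences within the measurable range, and treat genes at the floor as unresolved unless tested individually with finely titrated, weaker repression.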